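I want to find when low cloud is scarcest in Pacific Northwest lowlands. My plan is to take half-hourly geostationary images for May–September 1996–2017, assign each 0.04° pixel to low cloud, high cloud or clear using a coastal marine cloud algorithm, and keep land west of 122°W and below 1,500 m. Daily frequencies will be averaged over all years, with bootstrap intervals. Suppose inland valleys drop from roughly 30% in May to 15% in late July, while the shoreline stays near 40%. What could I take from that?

The natural reading is that inland low cloud halves by midsummer, while marine cloud persists at the shore.

A marine algorithm could misread land, particularly by mistaking snow for cloud in May, but lowland valleys are essentially snow-free by then. High cloud also hides low cloud, but it is commoner in May than July, so that would tend to understate the decline. Neither plausibly creates a 15-point drop, which fits the summer ridge drying the interior while upwelling sustains coastal stratus.

The reading holds. Within May–September, inland low cloud is scarcest around late July, provided the curve rises afterwards, while the shoreline has no comparable clearing season.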